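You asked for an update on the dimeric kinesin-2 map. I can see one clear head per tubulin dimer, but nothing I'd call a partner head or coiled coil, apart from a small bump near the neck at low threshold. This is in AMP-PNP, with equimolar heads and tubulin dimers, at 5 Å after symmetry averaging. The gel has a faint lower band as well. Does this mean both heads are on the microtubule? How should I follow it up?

Quite possibly, but this map can't establish it. Both heads bound is the likeliest state in AMP-PNP, and averaging would merge leading and trailing heads into one while washing out the coiled coil. However, a bound head with a mobile partner would look similar, as would a clipped monomer. The bump could be the start of the coiled coil, but I wouldn't assign it yet.

Check the lower band first. Pellet the motor under your grid conditions and see whether that band is enriched with the microtubules. If it stays faint, it is unlikely to explain the map. If it is enriched, identify it by mass spectrometry and repurify with protease inhibitors and gel filtration. Titrate the motor in the same experiment: saturation near one head per tubulin dimer supports both heads binding, whereas two suggests a tethered partner, although crowding can itself force single-head binding.

With the existing data, try seam-corrected symmetry expansion and focused classification without alignment, masking two consecutive sites along a protofilament. Look for a docked neck linker on the rear head and a backward-pointing one on the front head.

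If that is ambiguous, freeze at about one head per five tubulin dimers, where isolated pairs can be recognised, ideally with a monomeric control. FRET between labelled heads is the fallback if classification cannot separate them.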